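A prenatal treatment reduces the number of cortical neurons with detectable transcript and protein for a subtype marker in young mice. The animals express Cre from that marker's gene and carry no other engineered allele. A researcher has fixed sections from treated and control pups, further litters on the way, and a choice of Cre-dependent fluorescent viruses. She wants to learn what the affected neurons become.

Question 1: Must a virus miss the neurons that lost the marker?

No. Recombination depends on Cre protein, which may linger after transcription stops or come from transcription too weak to detect. Recently silenced neurons can therefore be labeled without a reporter allele. Marker staining alone cannot reveal this.

Question 2: How does she establish which cells she can reach?

She stains treated and control tissue at the injection age for Cre with marker protein, and separately with marker transcript. Per animal, she calculates the fraction of Cre-positive cells lacking the marker. An increase with treatment, while Cre totals hold steady, indicates access. She must check this herself, because support comes only from small groups of neonatal mice and the duration of retention is unknown. Absent Cre calls for earlier injection or permanent lineage labeling.

Question 3: How should she label and score them?

She promptly injects a fast vector, such as herpes simplex, and classifies all labeled cells by marker and transmitter. Excluding marker-negative cells could severely understate the effect, so she measures leak in Cre-negative animals instead.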